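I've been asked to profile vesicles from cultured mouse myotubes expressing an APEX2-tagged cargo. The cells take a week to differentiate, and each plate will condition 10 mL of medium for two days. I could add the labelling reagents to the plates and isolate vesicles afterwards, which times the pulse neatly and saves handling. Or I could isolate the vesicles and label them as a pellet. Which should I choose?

The real difference is how crowded the target is when the chemistry happens. Both routes finish with a pellet, but only one has a pellet during the reaction. Particles scattered through a bulk liquid can come through such a reaction with no detectable product. Dilution probably accounts for it, though losses of reactant to the surroundings haven't been excluded.

On my plates, that would mean labelled myotubes beneath unlabelled vesicles. I could discard a useful construct as inactive and lose another week. HEK293 vesicles behave this way, staying blank on the dish despite containing the fusion, and later concentration doesn't help. The evidence is narrow, though, so for muscle I can only suspect it.

I'll choose the pellet and check that choice in a pilot. I'll collect medium before adding any reagent, clear cells and debris, concentrate about tenfold and precipitate with polymer. Keeping the pellet unlysed and undisturbed, I'll give it 30 minutes in 500 µM biotin-phenol and one minute in 1 mM H2O2, then quench. Beside it I'll blot equal protein from a pellet without peroxide and from vesicles labelled on the plate, probing for both fusion and biotin. If my suspicion holds, all three should contain the fusion, but only the fully treated pellet should give a broad smear.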